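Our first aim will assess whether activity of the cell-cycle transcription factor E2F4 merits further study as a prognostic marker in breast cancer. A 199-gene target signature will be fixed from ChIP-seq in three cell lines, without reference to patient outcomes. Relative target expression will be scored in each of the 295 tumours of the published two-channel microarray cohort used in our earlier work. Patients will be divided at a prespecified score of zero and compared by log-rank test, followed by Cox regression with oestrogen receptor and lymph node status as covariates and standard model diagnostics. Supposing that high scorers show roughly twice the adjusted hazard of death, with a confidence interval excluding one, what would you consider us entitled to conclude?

The obvious reading is that a high E2F4 target score marks poorer survival, beyond what oestrogen receptor and lymph node status predict. A doubled hazard is substantial, and fixing both the signature and the threshold in advance avoids the optimism that comes from tuning either to outcomes.

Could this be a quirk of one previously analysed cohort or its platform? Reuse would matter if survival in these patients had guided the choice of genes or cutoff, but the genes come from cell-line ChIP-seq and the cutoff is prespecified. An array artefact would have to shift 199 targets collectively relative to other genes, and also track survival after adjustment. Nothing described suggests that. Individual probe errors tend to average out, and noise unrelated to outcome would generally weaken the association. The exact hazard ratio and the zero threshold may not transfer to another platform, but establishing that is the purpose of the further study being proposed.

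The claim should remain a prognostic one. E2F4 targets include many proliferation genes, so this analysis would not establish that E2F4 drives mortality or that the score improves on grade or existing proliferation measures. Neither is required for this first aim.

The straightforward reading holds. You would be entitled to conclude that high scores are associated with roughly twice the hazard of death in this cohort, independently of receptor and nodal status, and that the marker merits further study.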